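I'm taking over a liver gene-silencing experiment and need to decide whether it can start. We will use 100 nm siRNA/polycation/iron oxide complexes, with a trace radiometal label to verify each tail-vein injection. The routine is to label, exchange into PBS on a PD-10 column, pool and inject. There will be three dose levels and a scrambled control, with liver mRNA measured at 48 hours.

The controls look sensible, but nobody examines these charge-bound particles after their final purification. Cleaning up a delicate suspension can be what makes it aggregate. The explanation is probably some combination of resin contact and too little repulsion in salt solution.

Our complexes can leave a PD-10 in PBS partly as micron-sized clumps. Any that stop in lung capillaries would count as successfully injected while delivering nothing to the liver. We could underestimate potency and blame the siRNA.

It isn't ready until we deal with what the desalting may create. I'll put the pool through a sterile 0.22 µm PVDF filter, which should return about 80% at an injectable size. First I'll rehearse with unlabeled metal, looking for one population with a polydispersity index under about 0.3, and a gel showing free siRNA only with heparin. Dilution and losses can leave the product twentyfold weaker than stock, so I'll calculate all three doses from the measured filtrate concentration and make sure the highest fits the permitted volume.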